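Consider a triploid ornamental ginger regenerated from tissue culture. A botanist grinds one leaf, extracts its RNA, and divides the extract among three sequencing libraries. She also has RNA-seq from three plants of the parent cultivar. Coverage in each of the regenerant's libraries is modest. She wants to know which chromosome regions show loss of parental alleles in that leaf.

Most people would check that the libraries agree and pool their counts, and here that is correct. Separate analysis matters when replicates come from different plantlets or organs, which may carry different deletions that pooling or consensus would hide. These libraries share one extract, so they represent the same cells and differ only technically. Sum the counts, compare them with the parent at well-covered sites heterozygous in every parental plant, and look for allele loss across neighboring genes. Confirm candidate regions in genomic DNA before calling them deletions.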